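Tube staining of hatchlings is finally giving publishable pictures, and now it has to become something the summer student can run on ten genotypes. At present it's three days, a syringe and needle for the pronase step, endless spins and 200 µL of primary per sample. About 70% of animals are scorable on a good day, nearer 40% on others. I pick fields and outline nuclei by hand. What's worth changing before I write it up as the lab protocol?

Fix the swing in scorable animals first, since it will confound your genotype comparison. My bet is the pronase and needle step, which depends on the operator and the strain. I'd make these changes, testing each against your current method on a split sample.

1. Digest each tube to a visible endpoint. Strains can need anywhere from 7 to 30 minutes, so one fixed time can shred some and leave others unstained. Check a drop every few minutes, stop when fragments and single cells begin to increase, and record the time. Pilot every genotype, scoring damaged and unstained animals separately. Standardise larval age, pellet volume and temperature, use single-use pronase aliquots from one lot, and try a thermomixer instead of the needle.
2. Replace the spins after fixation. Try a 96-well filter plate with pores of 5 µm or less, checking recovery first. If larvae stick, use PCR strips, a multichannel pipette and 0.1% Triton.
3. Cut the primary to 30 to 50 µL at the same concentration, sealed and gently mixed.
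4. Automate the scoring. Acquire tiled stacks at fixed settings, segment the DNA channel with Cellpose or StarDist, and validate against your hand outlines. Blind the genotypes and write down exclusion rules, including an internal staining control so impermeable animals aren't scored as negative.

Leave fixation and antibody incubation times alone, because three days matters little with samples in parallel. Run three independent batches, each containing all ten genotypes and a control, staggered so every tube can be watched. Finally, have the student try the draft on wild type alone, and rewrite wherever they get stuck.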